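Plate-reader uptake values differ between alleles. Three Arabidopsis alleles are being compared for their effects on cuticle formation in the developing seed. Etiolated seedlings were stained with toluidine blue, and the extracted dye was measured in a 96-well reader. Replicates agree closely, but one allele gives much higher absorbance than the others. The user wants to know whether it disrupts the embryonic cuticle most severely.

Precise seedling readings cannot settle this, because leakage can begin after germination. Dissect fully expanded, undried embryos from each allele and wild type, confirming that their stages match. Avoid younger material, since normal embryos only start excluding dye around mid torpedo. Immerse undamaged embryos for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then rinse five times in tap water. Compare the frequency and extent of staining in photographs, provided wild type remains mostly clear. Validate the reader separately before using it for embryos.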